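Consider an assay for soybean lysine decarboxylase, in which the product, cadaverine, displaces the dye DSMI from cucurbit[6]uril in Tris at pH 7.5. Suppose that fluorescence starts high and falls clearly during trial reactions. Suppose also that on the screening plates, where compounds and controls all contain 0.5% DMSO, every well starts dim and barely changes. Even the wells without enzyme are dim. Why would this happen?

DMSO interferes with the reporter itself. It dims the complex of cucurbit[6]uril and DSMI with no enzyme present, while leaving free dye unaffected. About half the signal is lost near 0.05% DMSO, and at 0.5% little remains for the product to remove. Matched vehicle controls correct an offset but cannot restore that window. Because the effect needs no enzyme, it very probably applies whichever enzyme is studied.

The mechanism is less certain. DMSO probably competes for the host's cavity, although it might dim the dye while the dye is still bound. Even weak binding could matter, since 0.5% DMSO is about 70 mM and the reporter is micromolar. The remedies work either way.

Dissolve soluble inhibitors in water, which preserves continuous reading. For the rest, run the reaction without reporter and transfer timed 2 µL samples into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI, leaving 0.005% DMSO. Read after more than 10 minutes in the dark. Adjust enzyme and lysine until the diluted cadaverine is detectable, and screen once the Z-factor exceeds 0.5.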